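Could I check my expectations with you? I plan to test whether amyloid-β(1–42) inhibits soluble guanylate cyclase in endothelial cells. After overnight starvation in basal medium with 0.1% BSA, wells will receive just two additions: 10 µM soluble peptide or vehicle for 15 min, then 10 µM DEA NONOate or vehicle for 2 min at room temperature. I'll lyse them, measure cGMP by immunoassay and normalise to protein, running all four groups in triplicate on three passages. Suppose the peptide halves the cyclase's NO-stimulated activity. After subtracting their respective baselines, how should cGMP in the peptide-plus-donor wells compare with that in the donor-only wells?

With no phosphodiesterase inhibitor present, cGMP at two minutes reflects synthesis minus breakdown. Baseline subtraction does not remove that breakdown, so the question is whether it cancels in the ratio. If hydrolysis is roughly first order, with the same rate constant in both groups, the rise in cGMP is proportional to the added synthesis at any time point. Even rapid breakdown then lowers both increments by the same factor. Feedback activation of phosphodiesterases could narrow the difference somewhat, and saturation could widen it, but proportionality remains a reasonable approximation.

Cancellation would fail if the peptide itself accelerated hydrolysis. Mimicking a halving would require roughly doubled breakdown at steady state, and more before it. Nothing given suggests this, and cyclase inhibition is the premise here. A parallel set with IBMX would become useful when arguing backwards from lower cGMP to its mechanism.

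NO delivery should also be comparable. DEA NONOate has a half-life of roughly 16 minutes at room temperature, so only part decomposes, but this still releases roughly 1 µM NO in two minutes, ample to stimulate the cyclase. Both groups share the same timing, temperature and BSA.

The baseline-subtracted cGMP in peptide-plus-donor wells should therefore be about half that in donor-only wells, per milligram of protein, with peptide-only and vehicle-only wells supplying the respective baselines.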